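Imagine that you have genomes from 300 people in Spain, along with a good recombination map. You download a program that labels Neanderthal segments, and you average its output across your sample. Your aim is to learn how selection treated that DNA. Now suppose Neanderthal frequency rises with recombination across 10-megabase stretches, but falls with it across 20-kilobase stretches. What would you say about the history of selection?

Notice that the sign flips at a scale where the answer depends on who drew the map. Among Europeans, different programs give Neanderthal maps that correspond closely above several megabases and only loosely at tens to hundreds of kilobases. Your broad positive trend is the familiar one, expected from selection against Neanderthal DNA. The negative trend turns up in some maps, and our best guess is that programs overlook the short segments left by frequent recombination.

So get a second program and run it on the same people. Try both averaged probabilities and hard cutoffs. Put everything on an even grid, and apply the maximal overlap Haar wavelet transform, which contrasts neighboring blocks at doubling widths. At each width, correlate map with map, and each map with recombination.

Then simulate interbreeding without selection, using your recombination map, and give those genomes to your programs. A negative trend in their output that is absent from the true ancestry exposes bias. Otherwise, selection stays in the running. If the fine scales fail, try building your argument on the broad ones first.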